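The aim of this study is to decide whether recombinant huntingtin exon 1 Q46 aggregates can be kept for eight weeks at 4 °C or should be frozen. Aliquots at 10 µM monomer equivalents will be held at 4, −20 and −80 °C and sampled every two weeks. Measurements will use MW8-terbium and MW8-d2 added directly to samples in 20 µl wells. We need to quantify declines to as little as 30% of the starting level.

The provisional working concentration is 500 nM in the well. MW8/MW8 TR-FRET has a detection limit of roughly 40 nM and spans about two log units. Diluting to low nanomolar levels to avoid antigen excess would probably make intact and degraded samples look equally blank.

1. We will resuspend the reference aggregate and titrate it twofold from 2.5 µM to about 20 nM final, alongside replicate blanks, using the conditions in steps 4 and 5. The expected window rests on limited evidence and may shift with labeling, reader and aggregate structure.
2. The detection limit will be the concentration giving the blank mean plus three standard deviations. We will fix the working point high in the proportional region. Signal near blank calls for more sample, and signal that rises on dilution suggests a hook.
3. We will confirm that the working concentration multiplied by 0.30 is several times that limit. At 500 nM, the product is 150 nM, nearly four times the expected value.
4. Antibody amounts will be scaled from 1 ng donor and 10 ng acceptor per 6 µl. Multiplying by 20/6 gives 3.3 ng MW8-terbium and 33 ng MW8-d2 per well.
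5. Each aliquot will be resuspended and diluted tenfold in buffer containing albumin and Tween-20. We will combine 10 µl with 10 µl of antibody mix, incubate for one hour at room temperature, and read at 665 and 615 nm.
6. Uncleaved fusion protein and cleaved Q16 will be included at matching concentrations to check that the signal reflects aggregates.
7. The blank-subtracted 665/615 ratio will be converted to concentration using the titration and expressed relative to day zero. Values below the limit will be reported as such.
8. If samples cannot be kept well above the limit, we will move to washed electrochemiluminescence, which reaches picomolar levels. Samples will then be diluted below about 1 nM, because unaggregated protein begins to register at around 1–20 nM in that format.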